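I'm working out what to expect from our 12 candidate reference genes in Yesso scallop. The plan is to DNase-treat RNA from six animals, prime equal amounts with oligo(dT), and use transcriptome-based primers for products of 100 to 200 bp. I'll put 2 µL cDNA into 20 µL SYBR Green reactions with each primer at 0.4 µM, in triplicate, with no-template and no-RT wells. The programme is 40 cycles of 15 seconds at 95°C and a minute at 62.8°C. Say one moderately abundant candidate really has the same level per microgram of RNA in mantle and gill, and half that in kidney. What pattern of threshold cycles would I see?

I picture the transcript first being caught by its poly(A) tail and copied. Because equal amounts of RNA go in, and the stated levels are per microgram, mantle and gill should deliver similar numbers of cDNA molecules and kidney half as many. Each copy is then melted, primed and extended once per cycle. A minute at 62.8°C is ample for 100 to 200 bp with suitably designed primers, so the population should nearly double each time.

I do wonder whether the primers could find each other or another template, since SYBR Green would report those products too. To erase the kidney difference, the extra signal would have to roughly equal the real product at threshold. A moderately abundant target should cross somewhere in the low to middle twenties, whereas dimers at an ordinary 0.4 µM primer concentration usually emerge in the thirties, if at all. A ten-cycle gap corresponds to roughly a thousandfold difference, far too much for them to matter. Residual genomic DNA should be similarly minor after DNase. Blank or very late control wells, together with a single melt peak, would confirm the signal is specific.

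I would expect mantle and gill to give essentially the same threshold cycle, with kidney about one cycle later, for example 23, 23 and 24, although the absolute values are only illustrative. At 90% efficiency the delay would be about 1.08 cycles. Triplicates should agree within roughly 0.2 cycles, with individual animals scattering somewhat more around that pattern.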